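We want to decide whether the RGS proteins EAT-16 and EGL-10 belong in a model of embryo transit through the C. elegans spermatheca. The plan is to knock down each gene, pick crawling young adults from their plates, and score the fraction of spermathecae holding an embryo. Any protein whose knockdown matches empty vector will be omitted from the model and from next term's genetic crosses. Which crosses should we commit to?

Occupancy is roughly the ovulation rate multiplied by the mean time an embryo stays inside. Both terms here belong to crawling animals, so a normal product need not imply normal transit under other conditions. Indeed, gpb-2 knockdown leaves occupancy normal while about half of transits fail in immobilized worms. Whether crawling assists exit or mounting hinders it, exclusion requires a second measurement. Film immobilized worms, calculate failed transits divided by transits recorded, and compare with identically mounted controls. Commit to crosses for any gene abnormal in either assay, and keep both proteins under consideration until then.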